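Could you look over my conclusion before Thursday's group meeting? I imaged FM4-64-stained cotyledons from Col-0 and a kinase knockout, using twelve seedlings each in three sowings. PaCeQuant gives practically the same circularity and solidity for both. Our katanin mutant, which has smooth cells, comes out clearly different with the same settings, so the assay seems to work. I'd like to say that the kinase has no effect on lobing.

Hold that slide for now. Katanin shows that you can detect a loss of lobes. A gain is harder, because PaCeQuant may skip big, convoluted cells, leaving a knockout sample that resembles Col-0. More seedlings would not cure that. Support for this explanation is thin, so let your images decide.

Start by overlaying the outlines and tallying skipped or split cells per genotype. Then put your effort into independent tracing. Code the filenames, draw a diagonal on each image, and outline all complete, in-focus cells it touches in ImageJ, about 60 to 100 per genotype per sowing.

Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). See whether PaceCQuant's large-area and low-circularity tails are shorter than yours. Diagonals also favor big cells, so check whether the traced cells it skipped differ from those it found.

Calculate the knockout effect both ways, with seedlings as replicates. If the answers differ or detection depends on shape, report the tracings. Say "no effect" only if their confidence interval rules out a meaningful change.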